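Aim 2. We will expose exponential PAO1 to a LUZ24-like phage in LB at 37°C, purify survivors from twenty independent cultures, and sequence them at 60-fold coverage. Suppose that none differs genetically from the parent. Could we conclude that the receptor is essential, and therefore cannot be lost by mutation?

Review: This inference treats a failure to recover mutants as proof that they cannot exist. Yet mutants are enriched only if their competitors die, and an environment that shelters ordinary cells gives the same negative result.

LB may be such a shelter. Exponential PAO1 grown in it has only about 10% as much surface Psl as in minimal medium, which probably lets it escape these phages. Psl is their receptor and is dispensable, so you could declare essential something that cells readily lose.

The aim should first demonstrate clearing of the parent, particularly as this medium effect varies between laboratories. Compare LB with MOPS containing 20 mM acetate, calcium and iron, following 10⁵ CFU/mL for 24 hours with and without phage at MOI 1. Commit to a medium that clears for precultures, selection, purification and retesting, and sequence only isolates that remain resistant in it.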